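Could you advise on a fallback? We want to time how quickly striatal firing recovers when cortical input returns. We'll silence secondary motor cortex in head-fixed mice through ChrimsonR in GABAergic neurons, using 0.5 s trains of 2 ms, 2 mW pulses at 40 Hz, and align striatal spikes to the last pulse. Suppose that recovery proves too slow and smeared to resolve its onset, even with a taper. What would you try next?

I'd look at your time zero. You are timing a downstream response from the moment a command stops, which assumes that the upstream system obeys at once. If that system has a slow recovery of its own, its delay gets added to the one you measure, and fast components don't guarantee a fast system.

In your experiment, cortex may still be quiet after the last pulse. You would overestimate the striatal lag and might credit the striatum with slow dynamics that belong to its input. Tapering addresses rebound and may leave this untouched.

Try slower trains. For reasons still unknown, inhibition driven through ChrimsonR can far outlast channel closure and GABA-A currents, especially at high rates, and 10 Hz with your pulses can silence this cortex completely. Put an optrode there in awake mice and compare 5, 10, 20 and 40 Hz, following each train for several seconds. Keep the lowest rate at which spikes don't return between pulses, and measure the striatal lag from the recorded cortical recovery. Each region needs its own minimum, which for the superior colliculus is about 20 Hz.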